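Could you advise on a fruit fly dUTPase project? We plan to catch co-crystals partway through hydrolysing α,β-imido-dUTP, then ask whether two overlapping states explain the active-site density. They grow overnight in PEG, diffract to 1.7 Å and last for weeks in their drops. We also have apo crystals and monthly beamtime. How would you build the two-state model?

You will have to specify each state's shape before fitting their proportions. If either shape is off, the leftover signal gets credited to something else. In force microscopy of arteries, assuming a surface coat at every site makes bare spots read as thinly coated, so lost coverage passes for thinning.

Your uncertain shape is the product's. In another dUTPase, soaked dUMP relaxes, while dUMP produced inside the crystal keeps the inverted pose, with its new oxygen on the attack axis. Should yours behave similarly, a soaked reference would leave a peak that you might credit to a pentacovalent state.

I'd take the product from your own analogue co-crystals, left to finish reacting without extra analogue. Try one, two and three weeks, looking for omit maps with a clear monophosphate and no β- or γ-phosphate. Build from a ligand-free start in several crystals, and compare with a dUMP soak to learn whether the poses differ. Then refine substrate and aged product as tetrahedral species whose occupancies sum to one.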